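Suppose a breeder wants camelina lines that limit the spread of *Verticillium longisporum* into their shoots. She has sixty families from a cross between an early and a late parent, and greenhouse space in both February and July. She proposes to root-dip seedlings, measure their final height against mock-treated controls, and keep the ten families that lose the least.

Question 1. What must be true for her selection to work, and can she assume it?

Stunting must rise strongly with colonisation, and she has to test that. Symptoms do increase with shoot colonisation in greenhouse Brassica. In Arabidopsis Bur × Ler families grown in winter or spring, however, the more colonised tend to be less stunted, although the traits map to different loci. Slow families there are both less colonised and more stunted, which is the probable explanation. Whether camelina behaves that way is an open question. Season also matters, since Bur is less stunted than Ler in summer and more stunted in winter.

Question 2. What should she measure and calculate?

In each season she should grow about 30 inoculated and 15 mock plants per family. She needs days to maturity in the mocks, relative height (inoculated divided by mock), and the percentage of shoot tips yielding fungus on agar when the first pods mature.

Across families, let a be the correlation of relative height with days to maturity, b that of colonisation with days to maturity, and r that of relative height with colonisation. The product ab predicts the correlation arising through development, so two negative values predict a positive one. What remains is the partial correlation, (r − ab)/√[(1 − a²)(1 − b²)]. She should resample families to get a bootstrap interval for it.

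Question 3. How should the results guide her choice?

If adjustment removes the correlation, she should compare families within maturity groups. She should also retain the unadjusted results, including any map, because adjustment can conceal resistance loci linked to development genes. If the correlation survives, she should look for linkage or another common cause.

Height is an acceptable substitute only if r is strongly negative in her families in that season. Otherwise, she should keep the ten families with the least fungal outgrowth.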